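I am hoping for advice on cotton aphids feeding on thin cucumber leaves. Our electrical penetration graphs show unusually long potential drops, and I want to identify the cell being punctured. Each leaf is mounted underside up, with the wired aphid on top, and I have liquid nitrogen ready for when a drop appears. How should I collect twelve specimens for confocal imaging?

Turn the leaf over so that the aphid hangs below, and pour the nitrogen on the upper surface. A stream that strikes the insect tends to wash it off and take the stylets with it, whereas the blade shields it. Secure the wire to the leaf holder so that they rotate together, and check that the drop continues until freezing.

Even so, expect stylets to stay in just one of every two or three leaves. Budget at least 24 to 36 freezes, plus spares for dissection. The benefit has not been measured, so check your yield in a pilot.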